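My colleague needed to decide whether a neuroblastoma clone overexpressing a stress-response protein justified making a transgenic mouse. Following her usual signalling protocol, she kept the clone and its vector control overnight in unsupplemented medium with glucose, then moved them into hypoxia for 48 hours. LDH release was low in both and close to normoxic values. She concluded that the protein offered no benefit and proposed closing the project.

The decision is premature, because the control cells had no injury to prevent. The first suspect is the absence of serum. Withdrawal can make neuroblastoma cells tolerate hypoxia when glucose is available, apparently by cutting the ATP they spend building proteins.

She should drop the overnight starvation. Fresh complete medium with 10% fetal calf serum should be equilibrated under 95% N₂/5% CO₂ for about 15 hours and added immediately before exposure. Cell-free blanks will account for serum LDH, and each clone and condition needs its own Triton-lysed maximum.

My diagnosis needs checking, since it rests on one cell line and experience differs between labs. Some glioma and lung cancer cells suffer more hypoxic death when serum is cut. She should check the chamber for leaks, then run vector cells with and without serum for 24, 48 and 72 hours beside normoxic plates.

Once damage is clear but partial, she can compare the clones, using 5 µg/mL cycloheximide to show that rescue is detectable. If her protein protects, she should measure translation before ordering mice, because slowing it could explain the benefit.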